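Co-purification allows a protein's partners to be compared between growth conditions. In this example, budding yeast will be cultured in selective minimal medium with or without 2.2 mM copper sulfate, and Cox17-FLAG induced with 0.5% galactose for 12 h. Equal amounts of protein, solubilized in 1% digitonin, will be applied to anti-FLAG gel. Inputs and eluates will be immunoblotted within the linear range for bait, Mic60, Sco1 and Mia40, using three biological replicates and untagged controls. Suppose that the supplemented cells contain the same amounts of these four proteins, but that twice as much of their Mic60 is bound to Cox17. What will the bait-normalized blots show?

I start with what the bands measure. The Mic60 band in the eluate reflects Mic60 that stayed attached to captured Cox17-FLAG, plus any that stuck to the gel, and the bait band reflects all the captured Cox17-FLAG. Much of the induced bait will be free, which makes the ratio small, but it dilutes both conditions equally. If binding had not changed, I would expect matching ratios, and with no association I would expect only the untagged background.

My first worry is that 2.2 mM copper could stress the cells and change protein levels. That dose can slow growth, depending on strain and medium. To distort this comparison, though, it would have to change the amount of bait or partner, and those are stated to be equal. The inputs will also check this per unit of extracted protein. Stress might be part of why binding rises, but that would not alter what the blot reports.

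I also wonder whether the difference survives extraction. Some complex will dissociate in digitonin and during washing, but losing the same proportion from both samples preserves a twofold difference. Erasing it would take about half the recovery in the copper sample, or extensive re-equilibration after lysis. Carried-over copper could conceivably form new contacts, but most leaves with the medium and cellular copper is largely tightly bound. I see no particular reason to expect an effect that large in a mild, identically handled extraction.

I therefore expect about twice as much Mic60 per unit of Cox17-FLAG in the eluates from supplemented cells, after background subtraction, with matching inputs, similar bait recovery and little Mic60 in the untagged controls. Sco1 and Mia40 should be unchanged if their own binding is unchanged, which equal abundance alone does not guarantee. The blots will report the relative increase in Mic60 association, though not the absolute fraction bound.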